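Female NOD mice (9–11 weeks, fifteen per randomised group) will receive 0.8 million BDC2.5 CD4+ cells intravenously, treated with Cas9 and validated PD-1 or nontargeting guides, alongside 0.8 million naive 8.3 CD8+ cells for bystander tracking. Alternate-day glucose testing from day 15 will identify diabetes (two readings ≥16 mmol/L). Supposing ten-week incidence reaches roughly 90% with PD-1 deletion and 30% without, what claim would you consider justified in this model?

Repeated glucose readings of at least 16 mmol/L in these mice reflect a major loss of functioning beta cells, whichever immune cells caused it. Besides the edited CD4+ cells, both the host's own autoimmunity and the transferred 8.3 cells could give that signal. The mice will be 19–21 weeks old at the end, well within the period of spontaneous NOD diabetes, so background disease could account for much of the control group's 30%.

Both sources are shared by the randomised groups, however, as is Cas9 treatment. If PD-1 deletion did nothing, both groups should sit near the same incidence. The supposed result is about 13 or 14 of 15 mice against 4 or 5 of 15, giving a two-sided Fisher's exact P below 0.01. A chance imbalance in background disease is an unlikely explanation for that gap.

Starting measurements on day 15 could hide very early onset. Autoimmune diabetes in this setting generally persists, though, so early cases would register at the first readings. Their onset dates would be uncertain, but ten-week incidence would barely change. Any early cases lost altogether would probably come from the deletion group and shrink the difference.

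The justified claim is that deleting PD-1 in transferred islet-specific BDC2.5 CD4+ cells markedly increases diabetes incidence, from roughly 30% to 90% over ten weeks, in female NOD mice also given 8.3 cells. PD-1 on those CD4+ cells therefore restrains disease in this model. Whether they do the damage themselves or act through the 8.3 cells or host cells is a separate question, and the causal claim holds under any of those routes.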